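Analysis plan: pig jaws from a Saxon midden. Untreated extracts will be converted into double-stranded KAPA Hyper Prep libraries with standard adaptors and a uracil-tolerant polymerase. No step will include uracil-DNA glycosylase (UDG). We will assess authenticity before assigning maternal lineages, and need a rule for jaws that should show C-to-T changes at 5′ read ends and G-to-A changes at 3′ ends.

Most analysts would first read that pattern as ordinary ancient damage, and here they would be right. Missing 3′ C-to-T is a preparation artefact in ancient single-stranded TACS-TOPO libraries made with a uracil adaptor, UDG and the endonuclease APE 1. Our preparation includes neither that adaptor nor that digestion. Double-stranded KAPA libraries without UDG retain their 3′ damage, which normally appears as G-to-A. We will plot substitutions from each end, count this pattern as support for authenticity, and take those libraries forward to lineage assignment.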